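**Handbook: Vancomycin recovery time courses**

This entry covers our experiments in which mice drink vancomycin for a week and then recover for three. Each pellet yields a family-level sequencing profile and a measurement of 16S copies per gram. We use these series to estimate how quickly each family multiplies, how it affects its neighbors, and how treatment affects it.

Proportions conceal total load, and when load swings widely, growth rates fitted to them may bear no resemblance to those fitted to abundances. Interactions survive fairly well and treatment effects best, although load multiplies only the interaction term of the Lotka-Volterra model.

1. **Calculate the variance of N = total/mean total.** A result around 1 or higher means that relative growth rates should go uninterpreted. Far above 1, even the other coefficients are untested.
2. **Smooth the K proportions as (p + 0.001)/(1 + 0.001K).** Zeros have no logarithm.
3. **Choose the always-present family with the least variable Δlog p/Δt as reference.** Its noise enters every ratio.
4. **Fit twice with ridge.** Regress Δlog(p/p_ref)/Δt on preceding proportions and treatment, then Δlog(Np)/Δt on preceding abundances and treatment. Elastic net could zero different terms in each fit.
5. **Subtract the reference's coefficients from the absolute fit, then correlate each parameter class between fits.** The expected pattern rests on little data, so confirm it here. Checking forecasts alone is insufficient, because they can stay accurate while growth rates disagree.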